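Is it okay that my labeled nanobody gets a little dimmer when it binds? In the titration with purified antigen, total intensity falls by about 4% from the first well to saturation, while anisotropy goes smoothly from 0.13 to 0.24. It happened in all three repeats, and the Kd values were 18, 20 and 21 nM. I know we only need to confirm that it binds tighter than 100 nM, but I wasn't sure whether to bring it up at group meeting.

Yes, that's fine. Your nanobody binds with a Kd of about 20 nM, the repeats agree well, and you're comfortably inside the 100 nM requirement.

A small, reproducible intensity change is common, because binding can slightly alter the dye's surroundings. Anisotropy is weighted by brightness, so the dimmer bound form is a little underrepresented, but 4% dimming only raises the apparent Kd by about 4%. That's less than 1 nM, smaller than the spread between your repeats, and correcting it would make the binding look slightly tighter. You don't need another experiment or a refit.

At group meeting, show the curve and mention it in passing: "The Kd is about 20 nM across three repeats, with a 4% intensity drop on binding that doesn't affect the conclusion."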